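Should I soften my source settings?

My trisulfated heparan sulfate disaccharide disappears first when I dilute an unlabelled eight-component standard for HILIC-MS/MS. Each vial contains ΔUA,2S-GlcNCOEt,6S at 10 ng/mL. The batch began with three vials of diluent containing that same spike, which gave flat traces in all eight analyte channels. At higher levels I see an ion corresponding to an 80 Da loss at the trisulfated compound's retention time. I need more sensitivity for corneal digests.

Yes. An analogue internal standard can set the detection floor when it contributes background to its closest match, here ΔUA,2S-GlcNAc,6S. Your spiked diluent is clean in every channel, however, so you can proceed with ordinary tuning.

The coeluting 80 Da loss points to sulfate loss in the source. Reduce the cone or declustering voltage stepwise, then the temperature, keeping the settings that give the best signal-to-noise ratio for the intact precursor. Confirm the gain with replicate low standards. If sensitivity remains poor, check adducts and adsorption, then suppression in the digests.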